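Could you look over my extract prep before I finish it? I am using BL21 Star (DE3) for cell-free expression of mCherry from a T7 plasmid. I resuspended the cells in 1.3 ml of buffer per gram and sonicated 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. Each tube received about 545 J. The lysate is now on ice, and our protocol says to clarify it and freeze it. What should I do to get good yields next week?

Follow your protocol as written.

The thing to check before freezing is the sonication dose, which is the energy delivered divided by the volume of suspension. With your probe and settings, a dose near 1,070 J/ml leaves BL21 Star extract less active, even for T7 expression. Such a batch benefits from run-off, meaning an hour at 37°C after clarification, followed by another spin.

Your tubes each held 1 ml and received 545 J, so your dose is 545 J/ml. That matches the optimum of about 540 J/ml, where this strain does well without the incubation. You have no loss from harsh lysis to recover.

1. Add DTT to a final concentration of 3 mM.
2. Centrifuge at 12,000 × g for 10 minutes at 4°C.
3. Transfer the supernatant to a chilled tube without disturbing the pellet.
4. Flash-freeze single-use aliquots straight away and store them at −80°C.

Write the dose on the box, and thaw the aliquots on ice when you set up your mCherry reactions.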